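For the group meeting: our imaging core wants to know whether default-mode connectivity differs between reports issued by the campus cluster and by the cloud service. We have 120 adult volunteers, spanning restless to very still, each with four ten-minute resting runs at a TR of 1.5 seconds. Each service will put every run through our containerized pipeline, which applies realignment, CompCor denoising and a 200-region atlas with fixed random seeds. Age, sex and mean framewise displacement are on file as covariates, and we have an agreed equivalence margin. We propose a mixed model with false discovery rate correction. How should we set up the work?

We are feeding the same scans through the same code with the same seeds, so very little is left to differ. Age, sex and head motion are identical on both sides of every pair and cannot confound the comparison. The same goes for scanner noise and variation between runs. We should expect matching outputs, or differences near rounding error.

A container does not fix everything, though. Processors and thread counts can change floating-point arithmetic, and realignment or a CompCor mask threshold could amplify a tiny discrepancy, perhaps most in restless volunteers. We think a meaningful effect is unlikely. A large difference would more probably mean that one service received different files, pulled another image version or applied different settings.

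The mixed model would answer this poorly. With almost no residual variance, it could fail to fit or declare a trivial, consistent offset highly significant. Conversely, large discrepancies in both directions could average to zero. False discovery rate correction fixes neither problem, and a nonsignificant result would not establish equivalence. The core needs to know whether any individual report changes enough to matter, which we can see by subtraction.

Trying only a few runs would save computing time and catch a configuration error, but it could miss an occasional threshold flip. Since the pipeline is automated and the data already span the range of motion, the full set is worth using.

We'll therefore process all 480 runs on both services, confirming that input checksums, container digest and settings match. In place of the mixed model and its covariates, we'll subtract the reported default-mode values run by run and compare the largest absolute difference with the agreed margin. If it falls inside, we report the services as interchangeable for this pipeline. Any run outside it gets traced to the first processing step where the outputs diverge.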